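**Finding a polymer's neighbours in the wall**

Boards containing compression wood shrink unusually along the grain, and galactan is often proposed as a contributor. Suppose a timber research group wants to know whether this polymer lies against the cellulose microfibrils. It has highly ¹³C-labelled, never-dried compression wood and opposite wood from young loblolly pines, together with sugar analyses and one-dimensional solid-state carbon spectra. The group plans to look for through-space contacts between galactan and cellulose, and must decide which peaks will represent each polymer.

Most people would first run direct-polarisation INADEQUATE with a short recycle delay, expecting sharp galactan peaks to carry over to the contact experiment. In compression wood this yields only a partial assignment. The galactan has little mobility and considerable disorder, even in never-dried tissue, and its broad signals run into those of cellulose. Neither humidifying the wood nor switching INADEQUATE to cross polarisation (CP) is likely to fill the gaps. Those gaps matter, because a cross peak within galactose could be mistaken for a contact with cellulose.

Establish the peaks within each residue first.

1. Acquire CP proton-driven spin diffusion spectra of both woods with 30 ms mixing. Suitable shared settings are 600 MHz, room temperature, 12 kHz spinning, 1 ms ramped contact, 2 s recycling and about 7 ms of indirect acquisition.
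2. Apply 50 Hz exponential broadening to each direct dimension and a squared sine bell to each indirect dimension.
3. Take slices at the galactose C4 positions, 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones.
4. Remove the shared background by calculating compression slice − k × opposite slice. Begin with the k that equalises cellulose C4 at 89 ppm, then vary it and reject peaks that wander.
5. Look for a whole galactose pattern in each difference. Backbone C1 lies near 105 ppm, C6 near 62 ppm, and C2, C3 and C5 within 72–76 ppm. Check that the sugar analyses confirm enrichment.

Only then should mixing be lengthened to about 400 ms to reach neighbouring polymers. A peak joining 78.5 and 105 ppm cannot demonstrate contact, since both polymers have C1 near 105 ppm. One growing between 78.5 and 89 ppm would be better evidence.

The subtraction cannot measure how much galactan is bound, because opposite wood contains some galactan and differs in other components. Its support is also limited to severe compression wood in young pine, so verify the pattern in each new material.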